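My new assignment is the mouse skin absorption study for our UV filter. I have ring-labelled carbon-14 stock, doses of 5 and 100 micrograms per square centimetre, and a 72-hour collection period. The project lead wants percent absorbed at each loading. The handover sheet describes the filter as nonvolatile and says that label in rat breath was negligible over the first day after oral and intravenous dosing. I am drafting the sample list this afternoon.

Ordinarily I'd cite the rat result, skip air collection and sum what remains in the animal and cage. The flaw is that one day in rats cannot tell me what mice metabolize over three. Neither a ring label nor low volatility prevents CO₂ formation, and every exhaled count is absorbed material I would miss.

Would a quick oral mouse run settle it? No, the dermal loss can be larger, possibly near a quarter of absorbed label at a low dose. Little evidence stands behind that size, and its cause is unresolved, so I have to measure it here.

First, both loadings get traps, especially the low one. I'd give them up only after a matching 72-hour dermal mouse pilot showed negligible exhalation.

Next, I'll house the mice individually in sealed glass flow-through chambers, with urine and feces separated and a guard against grooming over each site. The air line will run through two isopropanol bottles for volatile organics and then two bottles of 1 N sodium hydroxide for CO₂, all in ice. Fresh bottles go in at 4, 8, 12, 24 and 48 hours, with final collection at 72. I'll count each alone and change them more frequently if label breaks through to a backup.

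My absorbed dose will be urine + cage rinse + feces + gut contents + tissues + remaining carcass + CO₂ + exhaled volatiles. Washed application-site skin goes in a separate, potentially absorbable column.

I want 90–110% recovery. Since unabsorbed filter could supply most of that, I'll also weigh any shortfall against uptake itself.

Finally, I'll check what the trapped counts mean. A dosed chamber with no animal will reveal evaporation, barium carbonate precipitation will confirm CO₂, and the stock's radiochemical purity will tell me whether an impurity could account for the amount.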